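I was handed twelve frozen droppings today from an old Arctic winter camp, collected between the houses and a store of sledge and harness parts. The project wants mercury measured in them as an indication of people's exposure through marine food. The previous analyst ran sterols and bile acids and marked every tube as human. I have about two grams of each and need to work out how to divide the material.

Harnesses suggest dogs, and those dogs probably ate seal and fish too. A human lipid profile can occur in a dropping rich in dog DNA, so I could end up reporting a sledge team's mercury as human exposure. I have no dependable error rate for the labels, which means checking all twelve, including the ordinary-looking ones.

Before any acid digestion, I will reserve about 0.25 g of each interior for DNA extraction and request 2–4 million shotgun reads. I will deduplicate reads of 24 bases or longer and classify them by lowest common ancestor against a broad database covering dog, human, livestock and local prey.

My table needs dog counts, human counts and dog/(dog+human). With no validated cutoff, I need blanks, camp sediment and specimens of known origin for comparison. I will also check for short fragments and terminal C-to-T changes. People may have eaten dog, so the gut bacteria are worth examining.

Only pieces supported by both lipids and authenticated DNA will enter the human mercury average. I will list dog-dominated pieces separately as possibly canine, and failures as unconfirmed.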